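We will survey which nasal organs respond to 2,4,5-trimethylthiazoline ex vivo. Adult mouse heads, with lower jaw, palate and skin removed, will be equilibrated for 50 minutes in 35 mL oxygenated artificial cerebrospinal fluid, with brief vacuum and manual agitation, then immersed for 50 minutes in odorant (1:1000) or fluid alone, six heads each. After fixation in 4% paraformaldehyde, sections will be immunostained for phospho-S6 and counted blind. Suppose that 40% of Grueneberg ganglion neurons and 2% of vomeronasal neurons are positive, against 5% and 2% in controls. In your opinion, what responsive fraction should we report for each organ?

Phospho-S6 reports kinase signalling accumulated over tens of minutes, which follows neuronal activation but can also reflect handling or stress. Dissection, vacuum and immersion are shared by the controls, so their contribution is contained in the 5% and 2% baselines. If the odorant activated nothing, treated heads would match those values. General chemical stress is possible at 1:1000, roughly 8 mM, but an eightfold rise confined to one organ, already known to detect this compound, fits a sensory response much better.

The main way to hide a signal would be failure of delivery. The Grueneberg ganglion lies superficially at the nasal tip, whereas the vomeronasal epithelium lines a narrow tube normally filled by pumping. However, removing the palate exposes the region, and vacuum with agitation helps replace trapped air with fluid. Trimethylthiazoline is also small and membrane-permeant, so it need not rely on the duct as a protein pheromone would. With a diffusion coefficient of roughly 5 × 10⁻⁶ cm²/s, it travels about 1–2 mm in 50 minutes, comparable to the distances involved, although tissue will slow it. The 35 mL bath will not be depleted, and even 1% of its concentration is about 80 µM, well above typical vomeronasal thresholds. Access would have to be almost completely blocked throughout the organ to erase a substantial response, which is unlikely.

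The figures to report are therefore about 35% of Grueneberg ganglion neurons responding above background (40% against 5%) and no detectable responsive fraction in the vomeronasal organ (2% against 2%, a net value of about zero). Both describe phospho-S6 induction at this dose ex vivo. The vomeronasal confidence interval will show how rare a population could have been missed, and a known vomeronasal stimulus would be needed for the stronger claim that the organ cannot respond at all.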